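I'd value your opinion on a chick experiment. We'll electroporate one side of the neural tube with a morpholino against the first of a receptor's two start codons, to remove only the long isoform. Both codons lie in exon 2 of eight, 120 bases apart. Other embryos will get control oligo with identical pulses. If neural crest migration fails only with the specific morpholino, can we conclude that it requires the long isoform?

Electroporation damage comes to mind first, but your identically pulsed controls account for it. I'd look harder at the fact that the element you want to block and the one you want to spare travel in the same unit of an unprocessed molecule. A reagent can be precise on the finished product and much blunter on its precursor, where binding can cause the entire unit to be discarded, probably by interfering with its recognition.

For you, that unit is exon 2. If it were left out, both start codons would go, and with them both isoforms. You would assign a special function to the long form when you had actually depleted the receptor altogether. I can't tell you that this happens in your chick gene, since some morpholinos leave splicing untouched.

Still, an intended translation blocker that binds within an internal exon can make the cell skip it, start codon included. Dissect the electroporated tissue, at the dose used for your migration assay, and run RT-PCR with primers in exons 1 and 3 alongside control tissue. Sequence any short product, and quantify the normal one against a reference transcript, bearing in mind that untransfected cells will dilute the change. Look for retention too, with intronic primers if needed and controls for genomic DNA. That matters especially if your confirming, non-overlapping morpholino crosses the exon 1–2 junction, because limited evidence from frogs shows that about 12 paired bases can keep an intron in.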